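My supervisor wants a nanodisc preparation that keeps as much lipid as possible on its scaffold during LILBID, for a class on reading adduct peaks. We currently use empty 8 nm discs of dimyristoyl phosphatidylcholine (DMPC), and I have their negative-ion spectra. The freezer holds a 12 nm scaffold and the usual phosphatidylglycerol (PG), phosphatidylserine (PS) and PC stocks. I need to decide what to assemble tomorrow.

Most people would first swap DMPC for dimyristoyl PG, hoping that its charge and hydroxyl groups would grip the protein in vacuum. That would send me backwards, since short saturated PG retains only a bit more than half as much. Dioleoyl PG or PS would simply draw level with dioleoyl PC. There is no headgroup bonus to collect.

The useful change is size. Moving to 12 nm should gain me a handful of DMPC molecules, and I can keep the lipid, because PC retention is high with dimyristoyl, dipalmitoyl and dioleoyl tails alike.

So I'll assemble large DMPC discs and make sure they elute uniformly on gel filtration. Old and new discs will run together in 50 mM ammonium acetate near pH 7, at a fixed energy that frees monomers with distinct adducts. For each, I'll take the full half-height width in dattons, subtract that of its own bare scaffold, and divide by 678 Da. My expectation has no error bars behind it, so I'll inspect the adduct ladders and repeat the runs before promising an improvement.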